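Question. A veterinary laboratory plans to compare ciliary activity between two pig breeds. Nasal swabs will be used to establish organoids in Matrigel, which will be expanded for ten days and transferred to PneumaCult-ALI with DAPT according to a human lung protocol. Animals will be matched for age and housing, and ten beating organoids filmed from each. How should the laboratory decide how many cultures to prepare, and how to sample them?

Model answer. Both decisions assume that a method will work as well in new material as in its source. A method may, however, rely on the source's architecture. If only some specimens share that architecture, yield falls, and the successes form a selected subset.

Human lung organoids expand with a lumen, but human nasal organoids can stay solid and produce few visible cilia, probably because the inward-facing surface has no space. Laboratories report mixed results even for human cells, so in pigs this is only a suspicion. If it holds, cultures could yield too few films, and a breed difference in hollowing could masquerade as one in ciliation.

Numbers should therefore come from a pilot in both breeds. Record the hollow fraction after expansion, then divide each animal's domes between a direct switch and the lumen-opening treatment used for human nasal cultures. This is four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed on day 2, before complete PneumaCult-ALI with 10 µM DAPT. If it transfers, lumens should enlarge and more organoids should beat. Start looking 6–10 days after the switch, allowing that pigs may differ. Use one route for both breeds, calculate dome numbers from its yield, and report the beating fraction of all organoids per animal.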